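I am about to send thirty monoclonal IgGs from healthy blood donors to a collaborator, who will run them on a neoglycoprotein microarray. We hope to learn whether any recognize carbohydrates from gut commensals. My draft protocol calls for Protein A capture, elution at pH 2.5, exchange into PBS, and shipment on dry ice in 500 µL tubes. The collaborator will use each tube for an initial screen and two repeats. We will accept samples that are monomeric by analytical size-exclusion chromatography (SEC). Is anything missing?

The customary routine is to freeze in plain buffer and trust a monomer peak, but it can pass antibodies that have gained false binding. Freezing probably unfolds or aggregates some molecules, producing convincing signals on a few spots with little change in SEC. Repeats from the same tube may simply reproduce the artifact.

Above all, stabilize the samples before they touch dry ice. Doing so on arrival is not known to help with damage already done.

Start by neutralizing the eluate immediately, as even five minutes at your elution pH can generate spurious binding. Add preparative SEC if feasible. Determine concentrations, then keep back an unfrozen sample of each and send it chilled for early profiling.

To each 400 µL of remaining antibody, add 100 µL of 1 M trehalose. This gives 0.2 M, and the antibody concentration becomes 0.8 times its original value. Alternatively, add one volume of 10% bovine serum albumin (BSA) to nine of antibody and multiply by 0.9. BSA fits a binding buffer that already contains it and avoids possible trehalose competition with glucose binders, but it obstructs absorbance measurements, SEC and labeling. Rapidly freeze 20 µL aliquots, hold them at −80 °C, and have your collaborator thaw a new one in water for every run.

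Then make the array your acceptance test. Send an antibody with a known protein target that has shared every handling step. Ask for the signals on dinitrophenylated BSA, the Kdo trisaccharide and highly charged glycosaminoglycans. Running fresh and intentionally stressed control antibody will expose other vulnerable spots.

Kdo is a bacterial sugar, so a false hit there would fit your hypothesis all too well. Put aside clones confined to vulnerable spots, and revisit important ones after preparative SEC or re-expression. Look for support from related glycans, doubt patterns explained by charge or one linker or shared with the control, and confirm candidates in a separate assay.

Protection over months is not established, so compare older aliquots with the early profiles.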